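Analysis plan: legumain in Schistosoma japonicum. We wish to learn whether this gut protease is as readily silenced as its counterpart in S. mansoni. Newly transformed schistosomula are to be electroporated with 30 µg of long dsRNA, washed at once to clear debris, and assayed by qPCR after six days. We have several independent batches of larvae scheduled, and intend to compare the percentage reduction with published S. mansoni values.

A quick comparison could report a species difference that was really a difference in washing. In newly transformed S. mansoni, most silencing comes from dsRNA left in the culture, probably through early ingestion. Soaking alone removes over three quarters of gut or tegument transcripts. A pulse and wash removes little or none of the former and about half of the latter. Reports from different groups conflict, and the pattern may not extend to S. japonicum, so we will test delivery first.

1. We will check whether each published protocol left dsRNA in the medium. Transferring 30 µg into 1 ml counts as a soak, even when the method is called electroporation.

2. We will split each pilot batch among soaking alone, a pulse followed by soaking, a pulse followed by washing, and a pulse before dsRNA is added. Every arm will have an irrelevant-dsRNA partner. The washed arm isolates what the pulse contributes.

3. Cultures will contain about 400 worms in 1 ml of Basch Medium 169 with 5% serum. All except the washed arm will retain 30 µg/ml dsRNA for six days. We will score survival, since these conditions are borrowed from another species.

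4. We will amplify outside the dsRNA region, normalise to a reference gene, and subtract control ΔCt from treated ΔCt. The mean difference d gives knockdown as 1 − 2^(−d). Untargeted transcripts and legumain activity will provide checks on specificity and function.

5. After choosing delivery, we will use about 8(s/d)² + 2 independent batches, where s is the standard deviation of the paired differences. This gives roughly 80% power to detect knockdown at two-sided 5% significance.

We will suggest that the species differ only if the gap persists when both receive the same continuous exposure.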